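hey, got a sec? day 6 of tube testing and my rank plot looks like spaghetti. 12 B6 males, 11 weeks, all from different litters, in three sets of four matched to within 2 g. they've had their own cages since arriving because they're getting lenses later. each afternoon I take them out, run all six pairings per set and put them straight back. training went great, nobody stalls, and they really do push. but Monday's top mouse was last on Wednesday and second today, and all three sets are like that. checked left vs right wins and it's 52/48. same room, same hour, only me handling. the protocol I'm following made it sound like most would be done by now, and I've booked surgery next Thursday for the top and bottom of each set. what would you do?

I'd stop treating these as ranks and give the mice some encounters in each other's home cages. The quick stabilisation in most protocols assumes cagemates, who already have a hierarchy. Yours only meet for seconds a day, which is probably too little to form one. Your technique sounds fine, and I wouldn't pick Thursday's animals from this plot.

What to do depends on what the experiment needs:

- If it needs social rank, postpone surgery and run a resident-intruder round robin, keeping them singly housed. Each pair meets once in each male's cage for 30 to 60 minutes under dim red light, making twelve encounters per set over about six days. Isolated males can fight badly, so get protocol approval and agree supervision, daily wound checks and clear separation criteria with your vet. Note who flees, avoids or fends off more in each pair, since that's a better guide to rank than attacks, with the more defensive mouse tending to rank lower. Then tube test daily for at least a week, each pair twice with ends swapped, until the order holds for four days running. Budget two to three weeks. This would be my choice.
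- If that fails, get males already living in groups of four, ideally since weaning. Give them two weeks to settle, train them, then test to the same criterion. Budget about four weeks.
- If Thursday can't move, implant without rank labels and study wins and losses trial by trial, which suits mice that push well.

Whether strangers need these encounters varies between labs, so check it in yours. Today and again afterwards, compare each pair's winner with the previous day's. Around 50% agreement is a coin toss. More tube testing alone might eventually produce an order, but it could be one learned in the tube, so you'd want a second assay, such as urine marking or the warm spot test, to agree before calling it dominance.

For a new cohort, ask whether they need separate cages at all. Mice with lenses can often stay with familiar cagemates, given a protective cap and no low hopper to snag on. You could then implant all four and rank them during the weeks you're waiting for the view to clear, so the ranks are current when you image.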